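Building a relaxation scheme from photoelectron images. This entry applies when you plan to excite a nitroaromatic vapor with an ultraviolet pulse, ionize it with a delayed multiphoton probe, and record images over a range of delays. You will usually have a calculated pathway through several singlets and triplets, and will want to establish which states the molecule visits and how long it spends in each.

1. Use the images for femtosecond singlet dynamics, which they follow well.

2. Before calling any predicted step too fast to see, measure broadband transient absorption at the same pump wavelength. This matters most, because seeing singlets does not guarantee seeing what follows. Nitrobenzene excited at 267 nm has a step of about 5 ps in solution that gas-phase images lack.

3. Use an alkane and an alcohol, and never assign their lifetimes to the vapor, since the medium can change a lifetime tenfold. For nitrobenzene, about 10 mM and a 340–750 nm window suffice.

4. Inspect band shapes, because they help separate the explanations. With no extra component, fast decay stays plausible. With shifting or narrowing, try cooling first. With an extra decay, a matching rise and unchanged shapes, favor a missed intermediate.

5. In that last case, calculate the intermediate's ionization channels to learn whether your probe reaches them.

6. If it cannot, try a more energetic probe, such as extreme ultraviolet, at high binding energies. This uncovers picosecond behavior in 2-nitrophenol, albeit at a different pump wavelength, and carries no guarantee for nitrobenzene.

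Why would a probe with energy to spare miss a step? Ionization prefers to remove one electron and leave the others as they are. A triplet with no low-lying singlet counterpart could therefore need a high cation state, well above threshold. That may be what hides nitrobenzene's T2, though T2 could instead empty quickly, with the step reflecting cooling or structural relaxation in T1. Solvent alone is an unlikely cause, since a similar timescale appears in gas-phase electron diffraction.

Book the absorption measurement whichever explanation you prefer, and pursue a new probe only when spectra and calculation both point to a hidden state.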